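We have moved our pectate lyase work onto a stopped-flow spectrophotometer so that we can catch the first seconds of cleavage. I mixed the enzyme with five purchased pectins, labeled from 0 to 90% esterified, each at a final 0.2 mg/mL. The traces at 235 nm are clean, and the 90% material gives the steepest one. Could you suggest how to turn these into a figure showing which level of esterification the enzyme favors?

Characterize the pectins before booking more instrument time. Many lyases work faster on shorter chains, and size can predict rate better than methylation, so your steepest trace could belong to your most fragmented product.

Obtain each pectin's number-average molecular weight (Mn) by size-exclusion chromatography against pullulan. Verify its degree of methylation (DM) as moles of methanol released by saponification per 100 moles of galacturonic acid. Five products cannot support a regression, so compare only those with similar size profiles. The size relationship is correlational and not universal, which you can check using long and short products of similar DM.

Next, find three pectins of similarly high Mn, near 0, 55 and 80% DM. Collect traces at final concentrations (S) from 0.01 to 2 mg/mL and fit v = Vmax·S/(Km + S). Methylation often moves Km far more than Vmax, so the ranking at 0.2 mg/mL may disappear or invert near saturation.

Your figure should show these curves, labeled with DM and Mn. Report Km and Vmax/Km, or only Vmax/Km where saturation is not approached.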